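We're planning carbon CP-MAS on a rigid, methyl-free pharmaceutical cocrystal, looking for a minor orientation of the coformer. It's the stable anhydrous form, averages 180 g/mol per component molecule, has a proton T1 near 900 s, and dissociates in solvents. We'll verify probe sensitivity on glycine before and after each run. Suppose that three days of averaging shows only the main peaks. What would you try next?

Most people would first blame the probe, but your glycine checks would expose that.

I'd focus on the fact that you are hunting a minority signal in a sample that can only be interrogated occasionally. Noise averages down with the number of readings, so a long experiment on a slowly recovering system can still be an insensitive one. Your protons impose about twenty minutes per scan, making three days worth only some 220 scans. You might call the coformer fully ordered merely because its second orientation lies below the detection limit.

Paramagnetic doping is a way to shorten the wait, and your solvent problem doesn't exclude it. In an aromatic amide solid solution, dry ball-milling with copper(II) chloride can turn a T1 of over 1000 s into about 1 s with no change visible by diffraction. The likely explanation is spin diffusion between the bulk protons and the copper. That is a narrow basis, so treat it as a prospect to test, especially if either of your components binds copper.

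Keep an untreated portion and record its powder pattern. Mill 200 mg with 2.4 mg of anhydrous CuCl2, about 1.6 mol%, at 30 Hz for 30 minutes. Inspect the new pattern for free components, other phases or an amorphous halo, and start again more gently if any appear. Test for faster relaxation by saturation recovery from 0.01 to 30 s, with several much longer delays. If T1 has fallen and the lines remain sharp, acquire at 1.3 times T1, and check any minor population against an undoped crystal in case milling created it.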